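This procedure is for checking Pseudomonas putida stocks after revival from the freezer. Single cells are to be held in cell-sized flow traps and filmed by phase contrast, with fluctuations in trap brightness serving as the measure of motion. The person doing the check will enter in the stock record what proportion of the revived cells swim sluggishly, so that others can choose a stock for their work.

1. Record 3–5 minutes at 50 frames per second. Keep each trap's mean intensity only while it is occupied, because arrival and departure change brightness too.

2. Include dead and motor-stopped cells at the same flow, to show what no swimming looks like. Do not use them to filter out cells beforehand, as their scores may overlap the low group's.

3. For a sliding 5-second window, divide the standard deviation of intensity by that of an empty trap. A single score for the film would hide changes within it.

4. Plot these values over time for every low scorer. This step matters most. E. coli MG1655 and Salmonella LT2 alternate between lively and quiet spells in SU8 traps, so able swimmers can land in a low peak, however often the assay is repeated. Check whether P. putida does so too.

5. If many traces rise to the high level, reject the low peak's size as a count of sluggish cells. If they stay low in extended recordings, retain the single scores and compare them with the controls.

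6. Enter recording length, time spent slow and cells slow throughout in three separate fields of the stock record.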